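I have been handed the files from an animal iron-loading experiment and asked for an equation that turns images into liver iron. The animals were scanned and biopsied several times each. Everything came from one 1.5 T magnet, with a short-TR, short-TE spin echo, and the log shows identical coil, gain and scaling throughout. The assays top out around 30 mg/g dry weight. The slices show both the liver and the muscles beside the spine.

My reflex is to divide liver by muscle, but what would that cancel? The scaling hardly moved. I would mostly be importing the muscle's variability, which can cost precision at short TR and these concentrations. Perhaps its long T1 leaves it dim and unsteady, though that explanation is untested. I would expect a benefit only around TR 1200 ms, and a slight one.

So I will start with liver alone. I need the mean, S, of a roughly 10 × 10 mm patch on a central slice, clear of vessels and artifacts. Then I fit ln(iron) = a + b × S, expecting a negative slope, and convert back with exp(a + b × S). Repeat visits call for a mixed model, with animal as a random effect and residual variance that depends on signal.

Support for this choice is slim, so I will give the ratio the same treatment, hold out whole animals and plot percentage differences from biopsy. Muscle stays only if it reduces error. I should also request phantom scans, since drift or altered gain would undermine an equation in arbitrary units.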